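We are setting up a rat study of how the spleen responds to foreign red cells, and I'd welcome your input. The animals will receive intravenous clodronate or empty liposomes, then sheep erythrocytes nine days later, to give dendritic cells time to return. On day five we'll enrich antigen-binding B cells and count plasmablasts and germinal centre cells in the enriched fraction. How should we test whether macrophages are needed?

Counting only the enriched fraction discards a number you may need, which is the spleen's total B cell count. In CD4-depleted, sporozoite-immunized mice, that total is sharply reduced by clodronate even with an eight-day wait, and of the transferred cells only plasmablasts sink further. Fewer recovered responders therefore needn't mean that all priming failed.

The effect varies between laboratories and can't be assumed in rats, so begin by checking for it. Before enrichment, set aside a measured fraction of each suspension and bead-count lymphocytes and B cells. Present these apart from the antigen-specific response.

Should the treated rats have fewer B cells, scale all counts to the whole spleen and calculate 100 × subset count ÷ total B cells. Look also at each subset's percentage of all antigen-binding cells, which a uniform loss would leave alone. With comparable totals, use numbers per spleen. With reduced totals, use the normalized values as your first test of which subsets are disproportionately affected.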